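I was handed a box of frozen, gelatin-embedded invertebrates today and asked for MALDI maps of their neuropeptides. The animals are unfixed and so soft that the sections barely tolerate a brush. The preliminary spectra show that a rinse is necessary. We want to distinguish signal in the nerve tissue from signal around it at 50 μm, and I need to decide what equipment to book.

My worry is getting the rinse out. Either nitrogen or a desiccator lets a meniscus retreat through this weak tissue, and the resulting cracks could matter even at 50 μm. I'll book the critical point dryer to avoid that interface. I must load sections still wet with isopropanol, keep them submerged, exchange into liquid CO₂, hold above 1200 psi and 31 °C for 4 min, and vent slowly while warm. With only qualitative planarian evidence behind this, I'll check cracking and peptide localization against conventionally dried neighbors.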